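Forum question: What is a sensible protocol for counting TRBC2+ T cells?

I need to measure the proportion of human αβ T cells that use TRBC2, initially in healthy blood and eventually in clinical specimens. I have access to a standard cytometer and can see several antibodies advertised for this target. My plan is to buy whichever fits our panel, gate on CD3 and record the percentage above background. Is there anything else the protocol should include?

Best answer: Stain TRBC1 and TRBC2 together, and confirm on several healthy donors that the pair accounts for nearly all αβ T cells.

A background control only shows where negative cells fall. It cannot tell you how many weakly stained positives fall there too. Clone choice matters for this reason: with indirect detection, blood that reads a little over 60% with JX1.1 may read anywhere from a few points to over twenty points lower with SAM.2, and KFN can read lower still. Findings are not consistent between laboratories, so verify whatever you buy.

1. Pick an anti-TRBC2 reagent for its separation. JX1.1 and the KFN variant KFNM are reasonable candidates. Affinity alone will not settle the choice.
2. Combine it with directly conjugated JOVI.1 (anti-TRBC1), CD3, TCRγδ and a dead-cell dye. Rule out interference with JOVI.1 and any secondary binding to the wrong antibody.
3. Restrict the analysis to viable singlet lymphocytes that are CD3+ and TCRγδ−.
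4. Plot one chain against the other. Healthy controls should show two well-defined populations, with about 1–2% positive for both and about 3% or fewer positive for neither. The TRBC2+ share should nearly match the TRBC1-negative share.
5. Once the stain passes, calculate 100 × TRBC2+ cells / all αβ T cells.

A crowded double-negative quadrant in healthy blood with good TRBC1 resolution points to missed TRBC2+ cells. Using TRBC2 / (TRBC1 + TRBC2) makes the result look more believable, but it remains too low.

Without a working TRBC2 reagent, you can report the TRBC1-negative percentage of αβ cells as an inferred value. Do so only for healthy, unstimulated cells with two clean peaks, splitting them at the valley. Your clinical specimens need the validated pair. Tumors can lack both chains, and TRBC1 alone can produce spurious dim populations even in patients who have no T cell cancer.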